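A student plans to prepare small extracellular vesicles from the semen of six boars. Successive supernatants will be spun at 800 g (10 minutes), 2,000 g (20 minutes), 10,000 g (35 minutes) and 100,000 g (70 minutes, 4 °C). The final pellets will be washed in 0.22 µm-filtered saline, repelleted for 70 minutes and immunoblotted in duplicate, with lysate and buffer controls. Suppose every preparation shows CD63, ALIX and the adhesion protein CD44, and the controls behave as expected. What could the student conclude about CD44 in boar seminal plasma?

The first two spins remove sperm, other cells and coarse debris, and the 10,000 g spin removes most large vesicles and remaining fragments. Material that then sediments at 100,000 g should be enriched in small extracellular vesicles. Finding both CD63, a membrane tetraspanin, and ALIX, a cytosolic protein involved in vesicle formation, supports that identification. The controls show that the blots work and that the buffer contributes no signal, while agreement across six boars shows that the finding is not peculiar to one animal.

CD44 can also be shed in soluble form, so could the band simply be carried over from the fluid? Free protein of that size sediments poorly in 70 minutes, and resuspending and repelleting greatly dilutes any trapped fluid. Some aggregates can accompany vesicles, but intact CD44 is a transmembrane protein, and vesicle membranes are its most likely source in a washed pellet from such a vesicle-rich fluid.

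Because a blot samples the whole preparation, it does not reveal whether all three proteins share individual vesicles, which reproductive tissue released them, or whether CD44 helps them bind sperm.

The student can conclude that CD44 is consistently present in the small extracellular vesicle fraction of seminal plasma from these boars, and is most likely carried on the vesicles themselves.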